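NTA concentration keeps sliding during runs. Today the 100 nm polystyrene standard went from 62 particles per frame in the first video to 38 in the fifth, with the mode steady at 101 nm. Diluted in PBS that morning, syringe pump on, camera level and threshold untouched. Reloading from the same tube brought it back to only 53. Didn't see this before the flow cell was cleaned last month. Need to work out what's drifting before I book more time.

Most likely I'm losing beads to surfaces in PBS, since salt screens the charge that keeps them from sticking. The steady mode argues against major aggregation. Recovery to only 53 suggests losses in both the tube and the fluid path, and cleaning may have left the cell stickier or a seal badly seated.

Checks, in order:

1. Make fresh dilutions in filtered ultrapure water and PBS, using low-binding tubes, and run five videos of each immediately, water first. If only PBS slides, I'll use water for standards. Rerunning each tube after an hour will reveal storage losses.

2. Flush with water and look for stationary spots. A build-up means beads are sticking to the glass, so I should reclean by the manufacturer's method and rinse thoroughly.

3. If water slides too, check for bubbles, weeping fittings and changing drift speed, then reseat the gasket and tubing. Particles should take about 5 to 10 seconds to cross the screen.

4. Compare today's first and fifth videos, which needs no booking. Dimmer or blurrier beads suggest focus or thermal drift, so I'd allow 30 minutes of warm-up and see whether refocusing restores the count.

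I'll book one short slot and look for five videos within about 10% with no trend. If fresh beads in water still decline after reseating, the facility should inspect the cell and pump.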